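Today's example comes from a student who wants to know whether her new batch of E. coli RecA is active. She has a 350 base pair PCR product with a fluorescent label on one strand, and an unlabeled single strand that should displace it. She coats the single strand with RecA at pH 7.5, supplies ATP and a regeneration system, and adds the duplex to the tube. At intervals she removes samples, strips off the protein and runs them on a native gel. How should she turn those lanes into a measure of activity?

She should measure the displaced strand's share of the label in each lane and plot it against time.

Some of you will have hesitated over that short, blunt duplex, and there is a setting where you should. Anchor it to glass, wait for a filament carrying a bead to find it with no applied force, and at pH 7.5 you will see almost no exchange. For that experiment we leave 35–40 unpaired nucleotides, complementary to the invader, at each end of the anchored strand.

But where is her DNA? Both partners are free in a tube, and blunt duplexes do react in bulk solution. Her PCR product can stay as it is, and so can her buffer.

So she subtracts the gel background, divides the displaced band by the total signal in its lane, and runs a tube without RecA to account for spontaneous displacement. Then she compares her time course with one from a trusted batch at the same concentration. If the curves agree and rise well above the control, the new protein is fit to use.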